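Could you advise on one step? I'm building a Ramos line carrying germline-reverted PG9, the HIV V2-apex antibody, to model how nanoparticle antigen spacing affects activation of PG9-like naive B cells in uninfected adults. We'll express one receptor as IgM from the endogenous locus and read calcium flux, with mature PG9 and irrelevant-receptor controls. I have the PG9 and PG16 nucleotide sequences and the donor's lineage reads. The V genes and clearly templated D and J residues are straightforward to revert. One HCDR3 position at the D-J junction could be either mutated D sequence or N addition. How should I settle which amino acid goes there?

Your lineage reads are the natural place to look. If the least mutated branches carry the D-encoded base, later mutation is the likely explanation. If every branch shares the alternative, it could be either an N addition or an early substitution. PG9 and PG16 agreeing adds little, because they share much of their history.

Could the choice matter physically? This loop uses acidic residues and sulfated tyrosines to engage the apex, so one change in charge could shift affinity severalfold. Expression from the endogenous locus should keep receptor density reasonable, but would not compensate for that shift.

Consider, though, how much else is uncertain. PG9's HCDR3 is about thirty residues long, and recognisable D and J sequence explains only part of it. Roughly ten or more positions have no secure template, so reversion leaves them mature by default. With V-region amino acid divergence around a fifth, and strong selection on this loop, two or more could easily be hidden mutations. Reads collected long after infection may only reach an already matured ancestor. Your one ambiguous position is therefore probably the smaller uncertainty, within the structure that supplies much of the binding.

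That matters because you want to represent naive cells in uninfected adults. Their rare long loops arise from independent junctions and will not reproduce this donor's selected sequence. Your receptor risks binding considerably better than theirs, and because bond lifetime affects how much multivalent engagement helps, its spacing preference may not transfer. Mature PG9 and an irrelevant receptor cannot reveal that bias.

For the position you are choosing, then, the useful question is what those adults usually carry there. Your lineage reads all descend from one rearrangement and cannot answer it. Across independent junctions, trimming and N addition could favour a residue that is neither mature nor D-encoded.

I would search deep heavy-chain repertoires from several unexposed donors for long HCDR3s with PG9's D motif, J ending and spacing, leaving this position as a wildcard. Count each clonotype once per donor and take the most frequent amino acid, even if it weakens binding. Check that it recurs across donors, and report it as uncertain if counts are sparse or close. The remaining mature junction residues still risk flattering the response, so describe the line as one PG9-like example.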